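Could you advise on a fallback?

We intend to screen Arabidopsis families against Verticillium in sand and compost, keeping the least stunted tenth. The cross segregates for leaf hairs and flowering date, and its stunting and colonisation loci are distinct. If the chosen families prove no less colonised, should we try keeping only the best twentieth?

Your ranking spans plants that differ in more than resistance, and selecting on a score enriches for anything that raises it. Food scientists meet this when a protein gel's softness, read as a weak network, probably reflects air bubbles.

Here, standing tall may partly mean developing fast. Slow families can be both more stunted and less colonised, so a stricter cut could discard your best resistance.

Distinct loci don't ensure independence. Probably through development time, the healthiest-looking families tend to carry more fungus, with r around 0.3. Record days to maturity in mock-inoculated plants, then multiply its correlation with relative height by its correlation with colonisation. Two negatives predict this unwelcome positive trend. Return to the full population, plate shoot tips at first fruit maturity, and select for low colonisation separately from height.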